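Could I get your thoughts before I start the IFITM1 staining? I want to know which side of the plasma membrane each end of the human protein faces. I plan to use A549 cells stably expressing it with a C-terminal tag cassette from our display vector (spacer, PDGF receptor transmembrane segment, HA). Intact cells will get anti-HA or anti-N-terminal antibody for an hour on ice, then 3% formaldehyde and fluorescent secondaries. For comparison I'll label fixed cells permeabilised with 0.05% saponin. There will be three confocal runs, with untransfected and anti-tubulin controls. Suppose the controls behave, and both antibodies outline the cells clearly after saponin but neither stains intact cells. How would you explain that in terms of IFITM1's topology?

Think about what your fusion protein goes through as it is made. Its N-terminus stays in the cytosol, and IFITM1's own C-terminal hydrophobic segment enters the ER membrane. If that segment spans the membrane, the native C-terminus and your spacer emerge in the lumen, which later becomes the cell exterior. But the chain then continues into the PDGF receptor transmembrane segment, which crosses the membrane again and carries HA back into the cytosol. The protein travels to the surface in that arrangement, and antibody outside an intact cell cannot reach either epitope.

A short HA tag alone would be unlikely to reorient the protein. This cassette, however, places an efficient membrane-spanning helix between the end you care about and the epitope you detect. One extra crossing reverses the answer, and neither untransfected cells nor tubulin staining would reveal it.

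Could the protein instead be hiding inside the cell during the hour on ice? That is unlikely, since cold largely stops endocytosis and the outlines after saponin place it at the cell boundary. Both epitopes being cytosolic is the simplest reading.

I would therefore explain your result as a cytosolic N-terminus and a cytosolic HA tag, with IFITM1's own C-terminus most likely outside the cell. It would not show that both native ends face inward. The outward C-terminus remains an inference, because it assumes that the added helix inserts as intended. Before staining, remake the construct with HA directly on the C-terminus, or after a short hydrophilic linker, and check the N-terminal antibody on untagged IFITM1 too. I expect anti-HA then to stain intact cells, while the N-terminal antibody still needs saponin.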